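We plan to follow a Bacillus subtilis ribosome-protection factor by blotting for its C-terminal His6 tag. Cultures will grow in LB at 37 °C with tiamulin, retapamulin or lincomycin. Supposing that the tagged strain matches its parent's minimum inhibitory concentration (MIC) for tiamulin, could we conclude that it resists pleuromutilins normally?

You would be letting one test vouch for a modified protein under other conditions. An attachment near a working surface can hinder contacts in ways that only some challenges expose. Mouse brain slices with luciferase fused to a clock protein keep nearly normal time, yet respond less to an added partner protein, possibly because of the fusion.

Your tagged end touches the ribosome, which may hamper it, so you risk overstating resistance. This tag can spare tiamulin resistance while cutting resistance to its close analogue retapamulin about eightfold.

Measure parent, tagged and knockout MICs side by side on all three drugs. A partial loss is acceptable for following expression if the strain stays well above the knockout. Then choose every dose from the tagged strain's own MICs.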